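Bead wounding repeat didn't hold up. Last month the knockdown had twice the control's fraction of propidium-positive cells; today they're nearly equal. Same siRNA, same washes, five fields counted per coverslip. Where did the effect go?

My best bet is that the injury differed between runs. Bead wounding varies a lot, and propidium alone mixes up how many cells were hit with how many failed to reseal. Compare the raw percentages first.

1. If the control rose or both groups fell sharply, suspect wounding that was too harsh or too gentle. Standardize bead mass, number of tilts and confluence.
2. If the control held steady and the knockdown fell, suspect weaker silencing. Blot cells from this transfection if any remain, and use a fresh siRNA aliquot at matched passage and timing.
3. If the knockdown coverslips look sparse, cells that failed repair may have washed off. Compare cell counts with unwounded coverslips.
4. If you counted only a few dozen positives, either result could be noise, including last month's. Five fields sample patchy damage poorly, so count 15 to 20 at preset positions, blinded.

Next time, wound in about 2 mg/mL of 10 kDa fluorescein dextran, allow five to ten minutes at 37°C with calcium, then wash and add propidium. Score propidium-positive cells as a fraction of cells carrying either label, and include unwounded and calcium-free controls.

Run three independent transfections with verified knockdown before deciding. If injury remains erratic, switch to laser wounding.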